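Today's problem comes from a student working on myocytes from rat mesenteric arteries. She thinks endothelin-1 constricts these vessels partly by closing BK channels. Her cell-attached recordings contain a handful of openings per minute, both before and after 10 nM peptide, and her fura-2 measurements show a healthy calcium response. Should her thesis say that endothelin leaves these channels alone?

It is too early to say so. That calcium response pushes the channels open and could hide an inhibitory signal, especially with so few events to count. She should keep her calcium-containing saline, add 1 µM ionomycin, and record until activity levels off. Only then should endothelin join the ionomycin. A drop beyond that seen with vehicle indicates inhibition under high calcium. This arrangement supplies measurable activity and sustains calcium-dependent signaling that a chelator might silence. Support comes from another agonist and vessel, so she should verify that endothelin no longer raises calcium.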